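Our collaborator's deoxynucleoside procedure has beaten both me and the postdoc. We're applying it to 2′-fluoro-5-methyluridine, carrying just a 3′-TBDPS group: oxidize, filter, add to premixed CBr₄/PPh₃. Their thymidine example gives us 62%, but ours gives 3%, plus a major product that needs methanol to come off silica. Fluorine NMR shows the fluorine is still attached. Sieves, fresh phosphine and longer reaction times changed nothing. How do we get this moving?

Protect N3 with benzoyl before oxidation. The 2′-fluorine favors a C3′-endo pucker, which may let the unprotected base attack the aldehyde. That mechanism is unproven, so pilot this on your 5-methyl compound.

Mask the 5′-hydroxyl with dimethoxytrityl, then benzoylate (1.5 equivalents of benzoyl chloride, 1.8 of diisopropylethylamine, pyridine, 3–4 hours). Detritylate with 3% trichloroacetic acid in dichloromethane containing triethylsilane. Confirm the NH is gone, then oxidize and olefinate as before. Ammonia removes the benzoyl later.

If polar material persists, check that the benzoyl survived, and get an NMR of the oxidation product and LC-MS of the polar material.

- If the aldehyde signal near 9.7 ppm is weak, suspect hydrate. Coevaporate repeatedly with toluene, then use it immediately.
- If the polar product contains triphenylphosphine, suspect phosphonium formation and olefinate cold.
- If TBDPS is missing, suspect acid and add 2 equivalents of triethylamine.

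Should those fail, generate the ylide from dibromomethyltriphenylphosphonium bromide (2 equivalents) and slightly less potassium tert-butoxide in THF, avoiding the dibromophosphorane your premix contains. If the alkyne is your goal, try Ohira-Bestmann, watching for epimerization and elimination.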